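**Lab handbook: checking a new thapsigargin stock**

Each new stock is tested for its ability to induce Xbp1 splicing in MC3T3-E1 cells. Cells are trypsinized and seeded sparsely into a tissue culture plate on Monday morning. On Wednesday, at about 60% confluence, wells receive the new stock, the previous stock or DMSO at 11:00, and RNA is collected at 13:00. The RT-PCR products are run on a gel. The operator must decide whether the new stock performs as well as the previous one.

1. Compare each stock directly with the DMSO wells harvested alongside it, using the schedule as written. These wells are a valid resting baseline. Replating does cause splicing while MC3T3-E1 cells spread, but this peaks near 6 hours and resolves by 24. Monday's cells have had two days by the time of dosing, so they need no further wait or correction.

2. Use the same nominal drug concentration for both stocks and the same final DMSO concentration in every well, so that any difference reflects the stock. Choose a dose that gives partial splicing, because a saturating dose can conceal lost potency.

3. Amplify across the 26-nucleotide intron, which lets one reaction show both forms of the transcript.

4. Measure the spliced band S and unspliced band U, and calculate S/(S + U). This fraction allows comparison between lanes with somewhat different loading.

5. Record the DMSO fraction and both treated fractions, so that later users can see the baseline. Accept the new stock if its induction matches the previous one within normal replicate variation.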